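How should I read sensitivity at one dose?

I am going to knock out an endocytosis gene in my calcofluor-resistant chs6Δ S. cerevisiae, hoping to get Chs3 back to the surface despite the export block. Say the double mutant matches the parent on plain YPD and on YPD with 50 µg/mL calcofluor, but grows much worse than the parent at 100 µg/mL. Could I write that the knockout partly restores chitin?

Those plates would leave the question open. YPD at 50 µg/mL can miss a real partial rescue, while limited evidence suggests that 100 µg/mL can inhibit a trafficking mutant whose chitin has not risen, possibly through unrelated defects. Respot on buffered synthetic complete medium at 50 µg/mL, alongside YPD and dye-free plates, and look for partial inhibition. Include the parent and a known weak suppressor to check that these conditions work in your background. Then assay chitin, and write that sentence only if the double mutant contains more than the parent.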